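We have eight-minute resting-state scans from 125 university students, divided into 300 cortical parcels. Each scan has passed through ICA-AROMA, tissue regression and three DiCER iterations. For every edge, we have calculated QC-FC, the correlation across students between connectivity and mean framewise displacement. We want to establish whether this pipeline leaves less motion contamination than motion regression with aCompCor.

Start with how an edge's value arises. A random initialization determines the ICA components, these determine the residuals, and the residuals determine DiCER's regressors, which amplify the initial differences. Each connectivity value therefore contains a seed-dependent error.

Across a finite cohort, those errors have some chance correlation with motion. Because DiCER removes widespread signals, many edges shift together, and averaging edges cannot cancel the shift. Thus run k gives a mean QC-FC of

Q(k) = μ + e(k),

where μ is this cohort's expected score over seeds. With roughly a hundred people, e(k) can reach several hundredths in either direction. Bootstrapping students from one run never redraws the seeds, so it cannot reveal this spread.

To estimate μ, redo the ICA and every later step about K = 10 times, changing only the seeds. Report the mean and range of Q, and likewise of median absolute QC-FC. With standard deviation s across runs, increase K until s/√K is small beside the gap to aCompCor. That deterministic competitor needs one run. If it lies within your range, the ranking is run-dependent.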